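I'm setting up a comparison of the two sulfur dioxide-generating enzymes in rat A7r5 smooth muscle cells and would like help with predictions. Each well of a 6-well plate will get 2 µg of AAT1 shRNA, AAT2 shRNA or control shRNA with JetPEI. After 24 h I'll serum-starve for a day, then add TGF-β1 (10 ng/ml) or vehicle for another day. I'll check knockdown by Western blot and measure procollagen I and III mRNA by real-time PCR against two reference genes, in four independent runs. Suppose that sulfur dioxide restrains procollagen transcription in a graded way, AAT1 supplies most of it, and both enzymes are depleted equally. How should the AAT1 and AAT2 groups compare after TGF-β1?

It helps to put rough numbers on the supply. Say AAT1 makes 75% of the sulfur dioxide and AAT2 makes 25%, and each is depleted by 60%. If output tracks enzyme level, AAT1 knockdown removes 45% of production and AAT2 knockdown removes 15%. With graded restraint, that threefold difference in loss should carry through to procollagen in direction, though not necessarily in proportion.

Timing could weaken this if the enzymes outlast the knockdown. You add TGF-β1 at 48 hours and harvest at 72, so a protein with a rough half-life of one to two days would be only partly depleted. However, you are assuming equal depletion and checking it by blot, and serum starvation slows dilution of the plasmid. Sulfur dioxide and sulfite should turn over within minutes to hours, so no lasting reserve will hide the loss. A day is also enough for procollagen mRNA to respond. Your TGF-β1 dose is probably near saturation for its receptor, but that does not mean transcription is at its ceiling, and a roughly two- to fourfold induction should leave room for relief of a separate brake.

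An off-target effect is also possible, since the control shRNA cannot reproduce the sequence-specific effects of either hairpin. To reverse the ranking, though, it would have to affect collagen in the right direction and outweigh the difference between losing about 45% and 15% of the supply. Nothing here points to that. A second hairpin or a rescue would strengthen the attribution, but the possibility doesn't alter my prediction.

After TGF-β1, expect procollagen I and III mRNA to be highest with AAT1 knockdown, intermediate with AAT2 knockdown and lowest with control shRNA. The AAT2 increase may be small enough to be hard to distinguish from control in four runs, which would be consistent with its smaller share of production.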